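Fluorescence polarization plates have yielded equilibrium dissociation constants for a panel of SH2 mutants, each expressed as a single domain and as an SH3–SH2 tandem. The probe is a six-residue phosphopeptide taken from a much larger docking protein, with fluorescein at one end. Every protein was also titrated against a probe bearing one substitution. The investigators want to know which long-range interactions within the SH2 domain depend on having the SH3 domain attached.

Each titration gives a binding free energy, RT ln Kd. Adding the effects of the protein mutation (p) and ligand mutation (l), relative to wild type (w), and subtracting their joint effect (pl) gives

C = RT ln[(Kp × Kl)/(Kw × Kpl)].

Negative C means more than additive weakening. Contributions from the probe's cut ends and fluorescein cancel only if they are additive across the mutations. The rest stays in C, whatever the instrument.

That remainder can differ between constructs, so it also enters D = C(tandem) − C(single). Substituting a second probe position retains the same ends and dye. Showing that a longer probe binds equally well checks only Kw, one term of four. Neither rules out a large distal D collapsing upon extension.

It follows that you must measure all four constants again, in both constructs, with a natively extended probe. Compare the replicated D values using propagated errors, and attribute only persistent differences to SH3. Because extension also displaces fluorescein, use competition with unlabeled peptides of both lengths to distinguish those causes.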